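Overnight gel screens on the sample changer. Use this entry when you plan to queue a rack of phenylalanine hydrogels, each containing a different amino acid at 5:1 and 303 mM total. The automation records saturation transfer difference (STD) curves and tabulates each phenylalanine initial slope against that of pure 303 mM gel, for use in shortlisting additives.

1. Queue a 253 mM phenylalanine gel too, so that gelator concentrations match. Treat slopes within about 10% of it as dilution or noise.
2. Measure dissolved phenylalanine against a coaxial standard. Lower STD without more dissolved than in that control makes net displacement unlikely.
3. Examine those wet gels by carbon-13 cross-polarisation magic angle spinning, since the additive may have joined the network. Check for separate crystals by diffraction.
4. Gelator STD falls whether stiffness rises, drops or holds, so shortlist by rheology.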